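My reading keeps returning to targets that are present but chemically out of sight. Proteins carrying a fatty anchor should collect in a detergent layer. Once aggregated, some fail to, probably because the anchor is tucked inside the clump. Unfolding with guanidine brings them across.

Then there are malaria parasites in mosquito guts, which one antibody detects in fresh tissue but can lose after aldehyde fixation. Its binding site is probably distorted. In both, the state of the sample decides what gets detected.

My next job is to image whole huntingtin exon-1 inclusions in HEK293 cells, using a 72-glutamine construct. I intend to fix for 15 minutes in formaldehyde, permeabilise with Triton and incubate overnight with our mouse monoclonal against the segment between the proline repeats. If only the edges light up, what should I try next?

I would be judging a fixed aggregate by one recognition site, and if that site is hidden or changed, extra incubation may achieve nothing. My epitope stands where the anchor and the parasite's surface site stood. I could underestimate the interior and wrongly blame penetration. Those cases suggest harsher unfolding or different fixation, but either might change the rim-to-core difference that I need to understand.

The useful fact about huntingtin is that another clone against the same domain can fill a ring without retrieval, though the molecular cause is unknown. I'll keep the preparation, add a non-mouse proline-repeat antibody, and include untransfected cells. At 72 glutamines some clones stain poorly, so I'll try several and compare profiles through the centres. Filling would point to unequal epitope availability and against general exclusion. If all give rings, I'll record penetration, masking and epitope loss as unresolved.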